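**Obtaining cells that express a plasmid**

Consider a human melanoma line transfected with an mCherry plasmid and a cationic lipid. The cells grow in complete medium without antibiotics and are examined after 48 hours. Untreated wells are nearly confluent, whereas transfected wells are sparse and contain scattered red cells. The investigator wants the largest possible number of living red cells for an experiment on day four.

Lipofection can activate caspases and kill half or more of a sensitive culture by apoptosis. Mild culture conditions do not necessarily prevent this. Inhibiting the caspases directly can markedly improve both survival and the percentage of cells expressing the plasmid.

Prepare the pan-caspase inhibitor Q-VD-OPh at 50 mM in DMSO. Dilute it 1:500 into the growth medium to reach 100 µM, wait 20 minutes, and add the complexes to that same medium. Maintain the inhibitor for 48 hours, through any feeding. Then wash twice and return to ordinary medium. The benefit can persist through day four.

Experience is confined to a small number of cancer lines, so verify the effect in triplicate against solvent-matched and untransfected controls. Include 10 and 30 µM, and adopt the lowest fully effective concentration. Always collect detached cells when measuring viability, because the monolayer alone conceals the loss. Reduced PARP cleavage confirms that apoptosis was blocked.

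The treatment is unsuitable for investigating caspase-dependent processes, and signaling results require caution because the survivors may still be stressed.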